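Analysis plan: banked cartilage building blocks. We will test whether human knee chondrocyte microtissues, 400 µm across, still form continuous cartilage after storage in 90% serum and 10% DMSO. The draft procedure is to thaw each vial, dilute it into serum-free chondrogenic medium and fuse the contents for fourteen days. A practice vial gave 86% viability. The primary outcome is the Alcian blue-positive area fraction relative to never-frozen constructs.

A hasty comparison could blame freezing for damage done during washing. Direct dilution can kill surface cells, presumably through an abrupt fall in oncotic pressure, the osmotic pressure of proteins. Those surfaces become the joints, leaving persistent seams poor in glycosaminoglycan. Our viability figure cannot exclude this, because losing the outer 10 µm of a 200 µm radius leaves (1 − 10/200)³, or 86%, of uniformly distributed cells alive.

We will therefore remove DMSO first and protein afterwards. Each 1 mL vial will be thawed at 37 °C and washed in 10 mL of DMSO-free medium containing 90% serum. Five-minute soaks in 50% and 10% serum will follow, then washing and resuspension in serum-free medium. All solutions will be warm.

Because the supporting evidence is preliminary, a pilot will include stepwise-washed, directly diluted and never-frozen microtissues, matched for donor and age and fused at 2% oxygen. We will locate dead cells by confocal live/dead imaging, with an ethanol-killed control. On day fourteen, we will report interface appearance alongside stained area.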